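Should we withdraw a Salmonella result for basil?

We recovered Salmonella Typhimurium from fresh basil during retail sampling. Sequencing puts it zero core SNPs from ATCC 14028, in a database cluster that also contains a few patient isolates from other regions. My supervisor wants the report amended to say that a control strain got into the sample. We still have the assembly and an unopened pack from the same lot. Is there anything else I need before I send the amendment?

**Best answer:** Matches like yours arise both when a control gets into a culture and when food really carries that strain's descendants. This lineage turns up in produce, livestock, rivers and patients, possibly through repeated escapes, and field isolates often match stocks exactly. Zero SNPs therefore cannot justify the amendment.

Start by asking every laboratory that handled the basil which controls it used and when. Contamination is unlikely if none holds ATCC 14028, and more plausible if someone handled it manually alongside your sample. Send the unopened pack to an independent laboratory, ideally one using another control. Resequencing your isolate cannot exclude earlier contamination.

Next, inspect the whole assembly after excluding stray DNA and sequencing controls. Engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Usually you will find neither, which settles nothing.

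Confirm the sources, dates and places of the other cluster members with their submitters, but do not link those patients to your basil on similarity alone. For now, report a lineage found in both laboratory stocks and real infections, with the source unresolved.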